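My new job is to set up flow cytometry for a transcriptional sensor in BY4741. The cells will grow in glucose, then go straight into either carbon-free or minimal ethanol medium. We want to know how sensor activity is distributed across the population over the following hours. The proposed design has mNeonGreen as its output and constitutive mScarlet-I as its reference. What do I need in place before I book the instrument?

Constitutive expression tracks cell size, so forward scatter gives me a reference without a second colour. I'll need that, because both shifts make mNeonGreen weak and patchy even from a constitutive promoter, whereas mScarlet-I lasts. Green/red could show me sensor differences that don't exist, and reversing the colours would leave me dividing by the bad signal. Some cells acidify sharply, though quenching is only a candidate explanation.

So I need mScarlet-I as the output, retested with a stimulus I know works. My value per single cell will be red height divided by forward-scatter height (FSC-H). That has seen real use, but no accuracy test against two colours. Propidium iodide is out, since it's red too.

I'll first shift three cultures carrying both proteins on matching constitutive promoters, alongside identically washed glucose controls, and inspect them beforehand and at 4 and 8 hours. An unmoved, narrow ratio peak would let me keep the proposed design. Red losing its relation to size would rule out both readouts. If only green deteriorates, I'm going with red/FSC-H.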